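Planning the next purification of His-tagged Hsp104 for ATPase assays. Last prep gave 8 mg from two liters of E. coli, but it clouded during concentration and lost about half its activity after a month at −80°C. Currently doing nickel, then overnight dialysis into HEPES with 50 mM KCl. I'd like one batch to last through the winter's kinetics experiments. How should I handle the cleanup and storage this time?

I'd replace the overnight dialysis with same-day ion exchange, then flash-freeze in more salt with glycerol. My best guess is that the long spell in low salt, followed by concentration, caused the aggregation.

Keep everything cold. Dilute or desalt the nickel eluate to about 100 mM salt, load a Q column, and elute with a gradient to 500 mM KCl. This also helps remove contaminating ATPases. Desalt the peak into 25 mM HEPES pH 7.5, 150 mM KCl, 10 mM MgCl2, 10% glycerol and 1 mM DTT. Use gel filtration on Superose 6 instead if aggregates are the main impurity.

Aim for 1 to 2 mg/mL, which is plenty for ATPase assays and may spare you concentrating. If you must concentrate, mix between five-minute spins. Should it still cloud, stop and try 300 mM KCl on a small portion. Spin at 20,000 g for ten minutes, measure the protein, and freeze single-use 20 to 50 µL aliquots in liquid nitrogen for storage at −80°C.

Measure specific activity fresh, after one thaw, and monthly, keeping final assay salt constant because Hsp104 is sensitive to it. An immediate drop points to freezing damage, so try 20% glycerol, while a gradual decline favors liquid nitrogen storage. Freeze a spare cell pellet too, so a midwinter replacement is quick if activity won't hold.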